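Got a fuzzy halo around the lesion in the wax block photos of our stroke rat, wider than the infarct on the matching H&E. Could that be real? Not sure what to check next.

It could be real, but my best bet is optical. Wax is translucent, so deeper lesion shows through and scattered light blurs its edge.

- Check the next few block photos first. If the lesion expands into the halo, you were seeing below the surface. Crossed polarizers tend to emphasize this deeper signal, whereas imaging the surface reflection reduces it. Try lamp and camera on opposite sides, about 57° from the normal (Brewster's angle), with a polarizer passing the glare. Then raise the lamp a few degrees, since exact alignment shows mostly knife marks. Too far brings buried tissue back.
- Overlay the matching H&E using landmarks, since section compression or a slightly different level can mimic a size difference.
- Examine the halo zone for vacuolation, pallor or gliosis against the opposite hemisphere. Real peri-infarct change should also stay put when you move the lamp, though its contrast may change.

If it remains unclear, stain adjacent sections for MAP2 or NeuN, plus GFAP. Meanwhile, measure the infarct from the H&E and leave the halo out.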